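Pre-incubation is meant to let a blocking antibody bind before its target is activated. Ice serves for one antibody against the human cell-death protein BAK, but the antibody binds mouse BAK more slowly, possibly because a loop must move, and looks inactive unless warmed. Conditions inherited from one case can thus conceal activity in another.

**Worked case.**

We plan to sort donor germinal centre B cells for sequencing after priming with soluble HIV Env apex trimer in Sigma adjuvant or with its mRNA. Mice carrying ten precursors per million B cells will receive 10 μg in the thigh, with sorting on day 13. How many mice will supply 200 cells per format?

The calculation assumes that one treatment lets both formats perform, although unlike materials often need different handling. The thigh, like the ice, serves one well and leaves the other nearly silent. Here the protein is the loser, so even a large cohort could supply almost nothing to sequence. Unlike warming a tube, however, changing route also changes where the sample must be collected.

This adjuvanted trimer scarcely recruits rare precursors intramuscularly, whereas the same dose primes them intraperitoneally. Before fixing numbers, pilot 10 μg intraperitoneally in 200 μL of equal parts PBS and adjuvant, and sort from spleen. Keep mRNA in the thigh, sorting inguinal nodes, with a small intramuscular protein group as a route control. Then divide 200 by each main regimen's yield of antigen-specific donor cells per mouse, allowing for variation between animals.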